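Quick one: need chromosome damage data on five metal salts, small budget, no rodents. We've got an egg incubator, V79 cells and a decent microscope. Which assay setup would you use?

I'd run the in vitro micronucleus test in your V79 cells, following OECD 487. It's cheap, detects both chromosome breakage and loss, and is more widely accepted than the egg assay. Metal salts generally don't need S9, though a regulatory submission will normally expect a short treatment with it.

Start with a range-finder in half-log steps up to 10 mM or 2 mg/mL, whichever is lower. Then seed about 100,000 cells per well on coverslips in six-well plates and treat the next day with four or five closely spaced concentrations in duplicate. Run a 24-hour exposure and a 4-hour exposure with 20 hours of recovery. Skip cytochalasin B and count parallel wells at dosing and harvest. Aim for 50 to 60% cytotoxicity at the top dose by relative increase in cell count, or stop at the lowest precipitating concentration.

Fix in methanol and score 2,000 cells per concentration on coded slides. Use acridine orange or DAPI if you have fluorescence, since metal deposits can resemble micronuclei with Giemsa. Include solvent controls and mitomycin C, starting around 0.1 µg/mL for the long exposure and 0.5 µg/mL for the short one. A clear positive is a significant, dose-related increase beyond your negative control range.

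Make stocks fresh in water, because phosphate buffer precipitates many metals, and check the pH and osmolality of the dosed medium. Compare the salts by molar metal concentration, allowing for water of hydration.

The hen's egg micronucleus test is a useful follow-up if a result stays equivocal or you want distribution and metabolism represented. Dose on day 8, take blood on day 11 and score 1,000 erythrocytes from each of six eggs per group. If a salt is strongly toxic below 1 mg/egg without raising micronuclei, as dichromate can be, retest with a single day-9 application before calling it negative, since older embryos may tolerate enough to show the damage.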